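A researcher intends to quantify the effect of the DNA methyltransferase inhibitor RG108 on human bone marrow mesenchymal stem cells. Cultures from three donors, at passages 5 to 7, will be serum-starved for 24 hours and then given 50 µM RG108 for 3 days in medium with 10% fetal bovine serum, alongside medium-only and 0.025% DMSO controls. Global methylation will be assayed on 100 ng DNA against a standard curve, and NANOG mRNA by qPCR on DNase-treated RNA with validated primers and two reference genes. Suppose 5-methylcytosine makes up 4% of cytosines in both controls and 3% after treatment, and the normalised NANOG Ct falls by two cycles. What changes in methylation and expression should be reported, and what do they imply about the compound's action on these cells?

RG108 blocks methyltransferase activity, so methylation is lost mainly as DNA replicates. With a rough doubling time of two to three days, serum restoration allows about one doubling, perhaps slightly more. Complete inhibition over one doubling would take 4% to 2%, so reaching 3% requires only about half-maximal inhibition. The timing is sufficient.

Toxicity or selection is the competing explanation. Slower division would reduce passive demethylation and so would tend to shrink the effect. Selection would have to be severe: even killing half the cells would require those lost to average 5% methylation and the survivors 3%, an implausible split within one culture. RG108 is not incorporated into DNA and is generally tolerated at this concentration, while the fixed DNA input and reference genes correct for cell yield. A stress contribution to NANOG remains possible, but nothing here points to it.

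The report should state a fall of one percentage point in 5-methylcytosine, or 25% relative to controls, and an approximately fourfold rise in NANOG mRNA, assuming near-100% amplification efficiency. The matching controls exclude a solvent effect on methylation. These results support partial global demethylation by RG108 accompanied by NANOG upregulation, although they do not establish demethylation of the NANOG promoter itself, increased protein or pluripotency.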